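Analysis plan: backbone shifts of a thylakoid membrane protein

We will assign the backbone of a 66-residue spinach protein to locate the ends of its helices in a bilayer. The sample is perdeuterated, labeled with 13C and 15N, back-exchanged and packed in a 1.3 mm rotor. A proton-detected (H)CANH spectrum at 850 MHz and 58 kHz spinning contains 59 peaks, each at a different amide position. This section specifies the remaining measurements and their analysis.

We will complete the six standard 3D spectra, which match CA, CO and CB shifts between neighbors, run FLYA and inspect every assigned stretch. In proteins near 280 residues, coinciding amides obscure which carbons belong together, and a 4D CO/CA pair or a 3D nitrogen-linking pair should be scheduled at the outset. This chain has 66 residues and its observed amides are distinct, so its carbons can be grouped directly. The standard set is therefore appropriate, and we request no instrument time for an additional pair.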